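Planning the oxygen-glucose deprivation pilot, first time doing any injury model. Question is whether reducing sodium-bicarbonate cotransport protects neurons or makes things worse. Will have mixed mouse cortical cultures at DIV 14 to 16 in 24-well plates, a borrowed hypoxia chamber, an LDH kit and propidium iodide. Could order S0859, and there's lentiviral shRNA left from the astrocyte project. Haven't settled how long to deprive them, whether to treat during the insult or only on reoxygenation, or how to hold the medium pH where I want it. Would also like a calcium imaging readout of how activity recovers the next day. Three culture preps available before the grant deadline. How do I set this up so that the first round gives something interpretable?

Use the first prep to find a duration that kills about half the neurons, so that you can see both protection and harm. Then test S0859 in the other two. Leave the shRNA for later, since it needs validation in these cultures, and calcium imaging too, since differences in survival will confound recovery.

- For the first prep, try 30, 60, 90 and 120 minutes, using separate plates and staggered runs. Also test 10 and 30 µM S0859 on uninjured wells, and take the highest harmless dose forward.
- Wash three times into glucose-free balanced salts, deoxygenated beforehand with 95% nitrogen and 5% CO2. Flush the humidified chamber with that gas for about 10 minutes, seal it and keep it at 37°C. Residual glucose and oxygen are the usual reasons for failed injury, so include an oxygen indicator.
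- Use about 26 mM bicarbonate to hold pH near 7.4, and check a spare well immediately on opening. Bicarbonate-free HEPES would disable the transport you're testing. Save acidic conditions for later.
- In preps two and three, compare vehicle, drug throughout, and drug at reoxygenation only, with four wells each. Include 10 µM MK-801 throughout as a protection control, and a sham plate with glucose, identical washes and both vehicle and drug.
- Add 10 µM gabazine throughout, with and without S0859, on both plates. S0859 can block GABA-A receptors at 50 µM, and possibly at your doses, which could itself change excitotoxic injury and later calcium activity. If gabazine mimics it and S0859 adds nothing, receptor block could explain the result.
- Save the conditioned medium and return it afterwards, because fresh medium can itself injure mature neurons. Keep DMSO matched and fill outer wells with buffer if you have spare plates.
- Measure LDH and propidium iodide at 24 hours. Scale LDH between sham and sister wells given 300 µM NMDA overnight, since detergent also lyses the glia. Check that S0859 doesn't interfere with the assay.

If the first curve misses the useful range, run two durations in prep two. Show each prep separately as preliminary evidence, and describe any effect as S0859-sensitive, because the drug also inhibits lactate transport. Propose the shRNA in the grant as the independent test of cotransport.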